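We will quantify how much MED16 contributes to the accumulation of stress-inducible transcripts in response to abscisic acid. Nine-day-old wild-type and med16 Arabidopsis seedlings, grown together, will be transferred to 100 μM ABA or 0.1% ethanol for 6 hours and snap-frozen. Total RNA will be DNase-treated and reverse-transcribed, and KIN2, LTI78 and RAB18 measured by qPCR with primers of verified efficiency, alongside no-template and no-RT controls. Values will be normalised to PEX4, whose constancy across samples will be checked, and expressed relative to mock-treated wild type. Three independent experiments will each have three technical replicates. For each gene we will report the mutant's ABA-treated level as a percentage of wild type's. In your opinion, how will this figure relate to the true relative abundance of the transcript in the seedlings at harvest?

If your percentage came out wrong despite clean controls, I would look first at normalisation. Losing a Mediator subunit could lower PEX4 along with mRNA generally. However, that would change its Cq at equal total RNA input, which your constancy check would reveal. To stay hidden, the shift would have to affect ribosomal RNA proportionately too, and even then your figure would correctly describe abundance within the RNA pool.

Another unseen step is primer specificity, since KIN2 closely resembles KIN1 and good efficiency does not exclude amplifying both. That would distort the ratio only if KIN1 contributed substantially and depended differently on MED16. The two are largely co-regulated, so I expect little effect, and a sequence check of the primers settles it.

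The genotypes could also differ in RNA decay, but any such difference changes the real amount of transcript, which is what you are measuring. It would matter only if you claimed a transcription rate.

I therefore expect your figure to match the true relative abundance at harvest, within ordinary qPCR error, roughly 20 to 30% of the value. The mock-treated wild-type calibrator cancels in the ratio, so a reading of 40% means the mutant holds about 40% of the wild-type level after six hours of ABA.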